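Pulling a protein complex out of a cell extract with an antibody is meant to reveal whether its subunits stay together. Yet the enzyme Akt binds only a tiny fraction of its target complexes, so the untouched majority conceals changes in that fraction. Pulling out Akt isolates the relevant ones.

Similarly, in cells lining blood vessels, the regulator DLC1 blocks activation of the signalling protein Rho at the bottom membrane. Whole-cell assays miss this, because active Rho elsewhere dominates. Both methods bury a local change in an unchanged surplus.

Exercise.

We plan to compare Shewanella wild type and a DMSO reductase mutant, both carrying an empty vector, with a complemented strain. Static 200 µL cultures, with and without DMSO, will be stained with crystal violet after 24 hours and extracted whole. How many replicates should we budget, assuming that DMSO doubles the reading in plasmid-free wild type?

Solution. The calculation borrows an effect size from a sum, and that size falls whenever an unresponsive term grows. The well bottom matches the Akt-bound complexes or bottom membrane, and the air–liquid ring matches the surplus. If the bottom triples, the total doubles when the bottom starts with half the stain, but rises just 1.2-fold when it starts with a tenth. At equal relative scatter, that demands roughly 14 times the replicates.

DMSO-driven biofilm can form mainly on the bottom, and an empty vector can inflate the ring enough to hide the doubling. Since strains may differ, run a pilot that includes plasmid-free wild type and mutant. Photograph stained wells from the side and below before extraction, and score both regions. Name the bottom response as your primary measure, and calculate replicates from its size and scatter.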